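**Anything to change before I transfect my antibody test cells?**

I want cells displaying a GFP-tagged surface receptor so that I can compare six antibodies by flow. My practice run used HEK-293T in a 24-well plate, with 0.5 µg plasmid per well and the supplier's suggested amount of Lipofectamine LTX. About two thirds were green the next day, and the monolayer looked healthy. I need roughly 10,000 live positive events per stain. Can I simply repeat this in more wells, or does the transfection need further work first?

**Best answer**

You can repeat it as it stands.

There is a circumstance in which I would question an ordinary plasmid dose. Some lines, such as PC-3, take in plenty of DNA but react with an interferon response, which probably holds expression down. For those, it pays to try about tenfold less plasmid with the same lipid volume and no filler DNA. The clue is mediocre expression together with cytokine induction after transfection.

Your cells, however, are HEK-293T. They barely express cGAS, STING or IFI16, so that DNA-sensing response is essentially missing, and there is little reason to expect the same benefit from a deep cut. Your present recipe also supplies what the experiment needs.

1. Work out the number of wells from your practice run. Multiply viable cells per well by the green fraction, then allow generously for losses in washing. Include enough for all six antibodies and the controls.
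2. Plate healthy cells at the density you used before, with some wells left untransfected.
3. Make a master mix providing 0.5 µg plasmid and your previous LTX volume per well. Follow the supplier's incubation time and distribute it evenly.
4. Harvest the next day with an enzyme-free dissociation buffer, since trypsin can cleave surface epitopes.
5. Pool the transfected wells and divide them among the tubes, so that every antibody sees the same population.
6. Stain cold and include a viability dye. Run single-color controls, and test each antibody on untransfected cells as well.
7. Gate on live single cells, collect your 10,000 GFP-positive events, and plot antibody signal against GFP. Specific staining should rise with receptor expression.

The nongreen cells are useful here, as they give you a background reference inside each tube. If efficiency slips in a later run, begin with the routine checks of confluence, plasmid quality and mycoplasma.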